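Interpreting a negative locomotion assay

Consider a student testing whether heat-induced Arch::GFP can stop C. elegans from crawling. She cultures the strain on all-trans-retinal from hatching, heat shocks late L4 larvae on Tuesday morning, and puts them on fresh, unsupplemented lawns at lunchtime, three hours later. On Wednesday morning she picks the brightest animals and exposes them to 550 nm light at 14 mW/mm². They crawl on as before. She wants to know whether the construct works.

The construct has not yet had a fair test. What matters is whether retinal feeding overlapped with accumulated Arch, and here it barely did. Arch activity is negligible 3 hours after induction and approaches its maximum near 12 hours. Spare retinal, meanwhile, is apparently inadequate some 6 hours after feeding ends. Lifelong feeding beforehand does not secure even partial paralysis, and picking bright animals does not help, because fluorescence needs no retinal.

The student should place Wednesday's worms on bacteria containing 500 µM retinal, leave some on plain lawns, and keep both groups dark at 20°C. After at least 3 hours, she should repeat the illumination. If the construct is sound, most of the refed animals should now stop.

In later experiments, she should feed retinal throughout recovery and assay at 12–24 hours. Any move to plain lawns should wait until 24 hours, after which loaded Arch works for a day or more. Because the supporting evidence is sparse, she should verify her schedule against continuously fed and never-fed controls.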